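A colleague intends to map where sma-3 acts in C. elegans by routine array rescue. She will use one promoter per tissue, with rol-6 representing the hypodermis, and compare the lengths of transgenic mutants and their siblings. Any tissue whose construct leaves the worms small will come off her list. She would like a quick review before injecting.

Crossing off the hypodermis could discard a tissue that contributes. For reasons still unsettled, rol-6p::sma-3 can fail alone yet strengthen rescue by pharyngeal constructs. She should lead with elt-3p::gfp::sma-3, expecting partial rescue. Since labs see different outcomes, she should also run the rol-6, elt-3 and native promoters side by side with matched cassette, dose and marker. If rol-6 rescues several healthy lines, it can stay. Otherwise, she should compare myo-2p::sma-3 plus marg-1p::sma-3 with and without it before dropping the tissue.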